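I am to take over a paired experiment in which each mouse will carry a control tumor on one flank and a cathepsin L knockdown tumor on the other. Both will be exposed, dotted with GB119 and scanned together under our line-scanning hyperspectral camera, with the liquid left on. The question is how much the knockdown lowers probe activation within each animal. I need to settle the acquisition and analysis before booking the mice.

Each pixel will add up light from tissue, stage, intact probe and activated probe. Fitting one Cy5 curve would treat the last two as the same thing, and leftover probe might blur the difference between flanks. On a Maestro, GB119 activated on tumor is shifted in spectrum from intact probe, so I should try giving each its own reference.

First I'll scan untreated tissue and the stage. I'll match the Maestro settings as closely as I can, with excitation at 575–605 nm, a 645 nm emission filter and 10 nm bands across 630–850 nm.

Then I'll put down 2–3 µl drops at 10 µM. My intact reference will come from skin scanned at once, plus a tube of probe. My activated reference will come from control tumor at its peak, around 30 minutes. Both need autofluorescence subtracted. Neither knockdown nor inhibited tumor can stand in for intact probe, because either may activate some.

I'll fit all four components and calculate each mouse's ratio from the activated one. A separate tumor site will get probe with a 100-fold excess of GB111-NH2. I want to see rising signal on control tumor, little on normal tissue and suppression at that site. Both flanks must stay unrinsed, since a wash would cost just over half the activated signal and mimic a knockdown.

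Can I count on this working? No. All that supports the shift is one example, never put into numbers, on a different imager. If solvent or tissue absorption causes it, intact probe that soaks in could look activated, and the inhibitor won't tell me the cause. Nor is a gain over a single spectrum established.

I'll therefore fit the first tumor, normal and inhibitor sites with and without the intact component. If they agree closely, I'll use one spectrum with baseline subtraction. If they don't, both components stay. The inhibitor site stays regardless.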